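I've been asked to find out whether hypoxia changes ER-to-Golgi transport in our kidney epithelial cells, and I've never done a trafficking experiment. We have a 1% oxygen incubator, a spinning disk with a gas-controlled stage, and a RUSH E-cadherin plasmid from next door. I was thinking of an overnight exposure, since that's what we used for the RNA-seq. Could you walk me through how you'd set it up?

Overnight is a sensible start because it matches your RNA-seq. I'd compare that with normoxia, then add a four-hour exposure to separate early effects from adaptation. RUSH holds cargo in the ER on a streptavidin hook until you add biotin, and you time its arrival in the Golgi.

1. Check that the plasmid encodes both hook and cargo. Use biotin-free medium such as DMEM, since DMEM/F12 and RPMI contain enough to cause leakage. Serum can too.
2. Pilot in normoxia. Transfect subconfluent cells on glass-bottomed dishes, ideally with a Golgi marker in another colour. Expect an ER pattern before biotin, Golgi accumulation within roughly 10 to 30 minutes, and surface delivery later.
3. For the comparison, transfect about eight hours before starting hypoxia, so the fluorescent protein has some time to mature, which requires oxygen. Leave imaging medium and biotin solution in the matching incubator overnight.
4. Equilibrate the stage to 37°C, 5% CO2 and 1% or ambient oxygen. Transfer dishes quickly in a sealed box and allow 30 minutes to settle. Reoxygenation is the main trap, as HIF-1α decays within minutes.
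5. Choose moderately expressing cells, record a baseline, and add biotin to 40 µM final, preferably through tubing so the chamber stays shut. Take a small z-stack every minute for an hour at low laser power.
6. Plot background-subtracted Golgi fluorescence as a fraction of the whole cell, and compare times to half-maximum. Aim for 20 cells per condition in each of three independent experiments, alternating imaging order and treating experiments as your replicates.

Include a no-biotin dish for each condition, and confirm hypoxia by blotting HIF-1α from a rapidly lysed parallel dish.

If the stage cannot hold 1%, fix separate dishes at 0, 10, 20, 30 and 60 minutes and stain for GM130, ideally releasing them in a borrowed hypoxia workstation.

Arrival time includes biotin uptake and unhooking, which hypoxia might alter, so if you see a difference, check that it persists with more biotin. A second RUSH cargo shares those steps. Before calling the effect general, confirm it at the same exposure with a differently released cargo (a self-aggregating FKBP fusion, freed by its ligand) and an endogenous one needing no trigger, for example by pulse-chase for Endo H resistance, which marks Golgi processing.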